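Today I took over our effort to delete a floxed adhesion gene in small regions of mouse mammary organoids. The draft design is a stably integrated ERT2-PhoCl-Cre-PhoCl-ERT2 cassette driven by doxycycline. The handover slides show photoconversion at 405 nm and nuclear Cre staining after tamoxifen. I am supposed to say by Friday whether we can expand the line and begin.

A quick approval would mistake colour change and nuclear entry for recombination, although both can occur without it. Cre caged on both sides can fail in stable, inducible cells. If each PhoCl separates independently with probability p, only p² of the enzyme comes free, though that explanation is unproven.

I will propose Cre-PhoCl-ERT2-linker-ERT2, with a flexible glycine-serine linker of about seven residues. Cre must be full length, with nothing on its N-terminus. One ERT2 alone leaks heavily, while the pair improves retention and still leaves in one cut.

Expression needs restraint too, since more protein means more deletion in darkness. I will titrate from about 50 nM doxycycline for 24 hours, wash, and promptly give three 30-second pulses of 405 nm light at 0.5 mW/mm², four hours apart.

The supporting evidence is narrow, so our organoids need their own check. After five to six days I will score a loxP reporter with no treatment, light alone, doxycycline alone and both. Expansion waits until light clearly adds recombination.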